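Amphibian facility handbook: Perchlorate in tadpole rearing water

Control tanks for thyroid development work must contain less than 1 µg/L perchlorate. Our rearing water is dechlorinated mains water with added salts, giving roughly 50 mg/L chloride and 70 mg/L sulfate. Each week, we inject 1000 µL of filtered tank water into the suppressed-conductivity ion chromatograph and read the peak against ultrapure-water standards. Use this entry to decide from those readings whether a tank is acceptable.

1. Do not approve tanks from the raw number. Rearing salts can obscure up to about half of a trace perchlorate peak, especially with big injections.
2. Add 1 µg/L perchlorate to perchlorate-free rearing water, and inject 1000 µL. Stronger spikes hide the loss.
3. Divide its area by that of a 1 µg/L ultrapure standard. This local check matters because not every laboratory sees the effect.
4. Divide tank readings by that fraction. With half recovered, 0.7 means about 1.4 µg/L.
5. Withhold tanks estimated above the limit until matrix-matched calibration settles them, because corrections are approximate.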